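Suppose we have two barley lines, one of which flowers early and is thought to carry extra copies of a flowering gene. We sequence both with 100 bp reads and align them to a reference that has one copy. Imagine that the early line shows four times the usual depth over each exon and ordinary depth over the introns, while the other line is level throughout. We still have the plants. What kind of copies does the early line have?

You will want to say retrocopies, since a gene copied from spliced RNA has no introns. But complete duplicates can give the same short-read picture, possibly because their introns are too divergent to align. That has been seen in fish, and it is reason enough to check in barley.

So collect long reads from the very plants that gave you the short reads, including the ordinary line, which could hold duplicates of its own. Then align them twice. Use a genomic aligner such as NGM-LR to measure intron coverage, scaled to each plant's genome-wide mean. At standard settings that alignment can miss a real retrocopy, so also run the splice-aware aligner GMAP to find exons joined directly. Keep both outputs, as you should expect GMAP to leave most ordinary genomic reads unmapped.

Now compare the lines. If the early line's excess runs through introns and exons, report intron-containing copies. If it stays within directly joined exons, report retrocopies. Intron excess together with direct joins means a mixture. Until you have those reads, write only that the exons are amplified.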